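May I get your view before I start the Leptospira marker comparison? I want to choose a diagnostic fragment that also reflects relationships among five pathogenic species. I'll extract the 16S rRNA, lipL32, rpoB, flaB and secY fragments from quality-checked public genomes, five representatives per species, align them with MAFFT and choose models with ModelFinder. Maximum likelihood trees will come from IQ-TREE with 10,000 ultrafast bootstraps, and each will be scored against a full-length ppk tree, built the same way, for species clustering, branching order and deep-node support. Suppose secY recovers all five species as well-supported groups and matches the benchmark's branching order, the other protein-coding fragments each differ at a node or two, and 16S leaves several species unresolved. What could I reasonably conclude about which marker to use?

Agreement with ppk is agreement with one gene, whose history could differ from the species history through recombination or lineage sorting. To reverse this ranking, however, ppk would have to be wrong at the disputed nodes, with secY sharing the same error. The two genes are separate loci with unrelated functions, and full-length ppk is an established proxy for genome-based relationships in Leptospira. Shared species history is therefore the likelier explanation for their agreement. Moreover, recovery of all five species as supported groups does not depend on the benchmark's branching order.

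Five genomes per species could also miss uncommon recombinant strains or variation at primer sites. Such exceptions could affect individual identifications, but would need to be common to undermine the choice of marker, and clean clustering of all 25 genomes argues against frequent exchange between species. The poor resolution of 16S is expected, because it varies very little among these close relatives.

The reasonable conclusion is that secY is the best of the tested fragments for both identifying these five species and reflecting their relationships. The other protein-coding fragments may still identify species adequately, particularly if their conflicting nodes are weakly supported, while 16S is better suited to broader assignment. The secY fragment should go forward to primer coverage, specificity and sensitivity testing, which the tree comparison does not measure.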